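A protein chemist would expect a mutation that destroys pairing to inactivate a copy of the pairing motif too. Yet when that mutant copy is attached to the protein as a tail, it can still block the pairing surface completely, probably because tethering supplies a high local concentration.

A speech researcher may similarly trust software set to remove all vowel variability from what speakers hear. Much can remain, probably through tracking and filtering errors, so unchanged corrections need not be independent of hearing. In both cases, a reduction is mistaken for an absence.

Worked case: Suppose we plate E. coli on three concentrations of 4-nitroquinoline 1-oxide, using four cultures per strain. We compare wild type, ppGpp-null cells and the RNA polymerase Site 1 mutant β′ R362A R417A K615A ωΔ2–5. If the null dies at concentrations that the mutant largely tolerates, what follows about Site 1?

Like the mutant tail and the software setting, this allele is inactive only by intention. Its design, based on low-resolution structures, chiefly removes phosphate contacts and preserves guanine recognition. Continued binding probably supports survival, so calling Site 1 secondary would greatly undersell it.

Just as the chemist should scramble the motif, the geneticist should dismantle base recognition. Make β′ K615A I619A D622A Q623A with normal ω, which is almost as sensitive as the null. And just as headphone output needs measuring, so does binding. Titrate purified elongation complexes against 0.1 µM radiolabeled ppGpp, spot onto nitrocellulose, and confirm loss relative to wild type before interpreting survival.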